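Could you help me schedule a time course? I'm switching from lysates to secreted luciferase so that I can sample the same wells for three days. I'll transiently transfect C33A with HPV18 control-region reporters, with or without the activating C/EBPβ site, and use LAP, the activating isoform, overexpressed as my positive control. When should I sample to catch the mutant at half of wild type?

There may be no such time in C33A. Sampling the medium still measures transcription in the same host, where this mutation usually does little, despite a roughly fourfold cost in HeLa. Low levels of the SWI/SNF ATPases BRM and BRG1 may be why. The evidence is slight and differs among groups, so test it in your format.

In week one, settle the cells. Blot C33A and HeLa for those ATPases, LAP and the inhibitory isoform LIP. Replace your positive control with a validated activating-site mutant, because abundant LAP can lift the promoter even where the site contributes nothing detectable.

In week two, transfect both lines side by side, adding primary keratinocytes if available. Use several reporter doses and a fixed secreted normalizer. At one common collection time, calculate the area under each normalized dose-response curve and express mutant relative to wild type for each host.

Then build the time course in cells where the control mutant falls. If your mutation abolishes binding in vitro and lowers activity in HeLa but not C33A, report that the site's function depends on cell type.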